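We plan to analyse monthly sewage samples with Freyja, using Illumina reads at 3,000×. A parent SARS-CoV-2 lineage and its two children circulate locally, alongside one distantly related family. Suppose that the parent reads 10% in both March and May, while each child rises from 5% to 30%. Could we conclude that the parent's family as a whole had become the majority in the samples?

Model answer: Each lineage is represented by one preset barcode, and anything a preset pattern omits must be taken up by the fitted shares. Circulating genomes sometimes carry a close relative's mutations, so abundance can move between parent and child without any warning from bootstraps. A claim that the parent itself held steady would require fitting haplotypes and then summing them.

To overturn this conclusion, though, substantial abundance would have to cross the family boundary, and the only outsiders are distant. Exchanges among the three relatives may well occur, but whatever one loses another gains. Adding the Freyja estimates is therefore sound. The family rose from about 20% to about 70%, and became the majority.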